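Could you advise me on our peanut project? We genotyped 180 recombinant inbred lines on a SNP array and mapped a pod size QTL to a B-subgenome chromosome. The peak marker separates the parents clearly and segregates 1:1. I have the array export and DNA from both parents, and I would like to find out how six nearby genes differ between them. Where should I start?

Most people would order B-specific primers and compare alleles, but first establish that both parents have that segment. Even your tidy marker could sit in lost DNA, with its probe reading the A homoeologue. That mechanism is inferred from limited evidence, so check your material. Restore the discarded markers, sort by position, and look for neighbours failing together in one parent and the same half of the lines. Then Sanger sequence each parent with primers that bind both subgenomes and span bases distinguishing them. Double peaks support comparing alleles, while A-only peaks suggest B is gone.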